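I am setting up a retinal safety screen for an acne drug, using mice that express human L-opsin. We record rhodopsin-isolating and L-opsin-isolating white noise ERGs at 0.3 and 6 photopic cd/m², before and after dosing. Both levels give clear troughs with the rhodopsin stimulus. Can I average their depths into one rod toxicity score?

Check polarity before combining anything. At 6 cd/m², the rhodopsin response can resemble an inverted cone response of almost full size, whose 40 ms trough passes for rod N1. Averaging it in could mask rod damage.

Compare each trace, by signed correlation, with the predose dim rod trace and the negated L-opsin trace at matching luminance. Score only rod-shaped responses, and present inverted ones separately without flipping or zeroing them. Findings vary among laboratories, so verify the pattern in your predose recordings first.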